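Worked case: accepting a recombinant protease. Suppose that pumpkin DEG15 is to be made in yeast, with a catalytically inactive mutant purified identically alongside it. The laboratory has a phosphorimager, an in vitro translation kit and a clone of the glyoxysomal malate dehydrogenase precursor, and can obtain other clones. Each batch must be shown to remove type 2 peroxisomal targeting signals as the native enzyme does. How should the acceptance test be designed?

Contaminating yeast proteases are the customary worry, but the identically purified mutant should expose them.

The harder decision is which substrate will represent a whole class. The most convenient member may also be the most reactive, and something that reacts with many agents says little about the one in the tube.

The clone already in the freezer is such a case. The malate dehydrogenase junction is cut correctly even by an unrelated cysteine endopeptidase. Arabidopsis DEG15 made in bacteria can also cut it while behaving as a general protease, and may fail on other precursors despite added calcium and calmodulin. Whether pumpkin enzyme from yeast has that defect is unknown, but a test on this substrate would accept the batch either way. The mutant would not help, since it lacks general and specific activity alike.

Mature malate dehydrogenase should therefore count only as evidence of proteolysis. Base acceptance on radiolabelled thiolase and glyoxysomal citrate synthase precursors, cleared at 50,000 × g for 20 minutes. Mix 10 µL of each with 10 µL of fresh enzyme, and compare 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA at 30°C, for three hours and overnight. These conditions still need validation, ideally with plant-derived DEG15 dimer. Accept a batch only when both precursors give discrete mature-sized bands that are missing from the buffer and mutant lanes.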